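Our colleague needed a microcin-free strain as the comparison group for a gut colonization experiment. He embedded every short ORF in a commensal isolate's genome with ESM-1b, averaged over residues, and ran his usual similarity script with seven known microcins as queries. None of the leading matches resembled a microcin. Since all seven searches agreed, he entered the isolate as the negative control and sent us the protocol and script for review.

The script uses cosine, so this strain has not been cleared. Across a genome, cosine can miss the same divergent microcin with all seven queries, making their agreement little reassurance. He should rerun on unnormalized embeddings, sorting by increasing Manhattan distance, Σ|qᵢ − xᵢ|, or Euclidean distance, and inspect the leading hits. Because results elsewhere are mixed, he must also show that this exact pipeline retrieves a known microcin within a whole genome's top five, without using it as its own query. Only then would another empty search justify "not detected."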